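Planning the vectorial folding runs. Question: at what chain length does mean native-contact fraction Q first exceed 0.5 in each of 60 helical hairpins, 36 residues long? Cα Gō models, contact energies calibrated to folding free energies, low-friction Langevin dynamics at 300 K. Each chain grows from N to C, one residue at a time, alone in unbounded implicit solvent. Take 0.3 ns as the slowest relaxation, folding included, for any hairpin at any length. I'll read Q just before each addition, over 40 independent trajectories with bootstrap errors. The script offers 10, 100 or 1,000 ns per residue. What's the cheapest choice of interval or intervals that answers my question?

The comparison that matters is between the wait at each length and the time a chain takes to forget its previous state. At 10 ns per residue I have about 33 of the slowest relaxation times before each reading, so the disturbance from adding a residue decays by a factor of roughly e to the power 33. Mean Q should then be the equilibrium value for that length, and a longer wait would sample the same distribution.

Could a slow process escape that estimate? Barrier crossing near the folding midpoint or a misregistered helix would be the candidates, and the midpoint is exactly where I am looking. But my 0.3 ns bound includes folding and covers every hairpin at every length. There is also no tunnel, surface or neighbouring chain to introduce sticking. Lag cannot accumulate during growth when it disappears at every step.

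Real translation takes tens of milliseconds or more per residue, which makes 1,000 ns tempting as the more realistic setting. Yet low-friction, coarse-grained time does not map directly onto laboratory time, and once growth is much slower than relaxation, the rate drops out of the answer. All three options lie in that regime, so a comparison between them would only show me sampling noise.

That noise does limit how sharply I can locate the crossing. Since Q lies between zero and one, 40 independent readings give a standard error of at most about 0.08, and probably nearer 0.03 or 0.04. A hairpin with a shallow rise could have its crossing uncertain by a residue or more. The bootstrap will express that, and longer intervals would not shrink it, because I would still take one reading per trajectory at each length.

I will use 10 ns per residue alone for all 60 hairpins. That costs at most 360 ns per trajectory, or about 0.86 ms altogether, and given the stated relaxation bound I am very sure the slower settings would add nothing.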